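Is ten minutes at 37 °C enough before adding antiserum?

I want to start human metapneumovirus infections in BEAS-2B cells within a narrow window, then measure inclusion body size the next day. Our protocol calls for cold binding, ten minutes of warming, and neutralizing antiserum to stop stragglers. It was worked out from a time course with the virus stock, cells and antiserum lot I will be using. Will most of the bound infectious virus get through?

Best answer: Yes. With human metapneumovirus in BEAS-2B cells, most bound infectious virus is beyond the reach of antiserum within ten minutes.

A short interval causes trouble when it is carried into a system where escape from antibody is slow. At least one human astrovirus in Caco-2 cells needs roughly one to two hours to reach half-escape, depending on the antibody, so timing borrowed from another reagent or a genome release assay can be much too early. Your interval comes from your own virus, cells and antiserum, so you can follow the protocol as written.

1. Chill the monolayers and bind virus for your usual time. Keep the plates cold so that entry starts together when you warm them.
2. Wash off unbound virus with cold medium.
3. Give your usual time-zero control its antiserum before any warming. It should end up with almost no infected cells, showing that bound virus is being neutralized.
4. Add prewarmed medium to the experimental wells and hold them at 37 °C for ten minutes. Stagger the plates if necessary so that each gets the same time.
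5. Apply antiserum at the established dilution, temperature and duration. Handle a matching set of wells identically, using medium without antiserum.
6. Incubate until your normal endpoint, then fix, stain, count infected cells and measure the inclusion bodies.
7. Divide the infected cell count with antiserum by the count without it. This gives the fraction of bound infectious virus that got through your window.

In your methods, describe these infections as started by virus that escaped antiserum within ten minutes, since that is what the procedure selects. Go ahead with the ten-minute warming step.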